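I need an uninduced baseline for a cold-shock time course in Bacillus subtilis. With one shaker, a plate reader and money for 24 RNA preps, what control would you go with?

I'd use a time-zero sample from each culture, taken immediately before the cold shift. Grow at 37°C to an OD600 of about 0.4, take the baseline, then cool the rest to 15°C and sample at 5, 15, 30, 60 and 120 minutes. Four independent cultures use your 24 preps, and each is compared with its own starting point.

A time-matched 37°C control is less useful than it sounds, because within two hours in rich medium it will be leaving exponential growth and changing expression for its own reasons. If you care most about the first few minutes, a mock shift is more informative. Drop the 120-minute point, handle a portion of each culture identically in a 37°C bath, and harvest at five minutes. If late adaptation matters most, swap an early point for a warm sample matched to the final cold OD.

Your shaker won't cool quickly, so swirl the flask in ice water until it reaches 15°C, then move it to a tub of 15°C water secured on the platform, with the heat off and ice added as needed. Rehearse with a thermometer in the same volume of medium to avoid overshooting.

Harvest every sample straight into a stabilizer such as RNAprotect Bacteria. Leaving live baseline cells on ice can start the very response you want to measure.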